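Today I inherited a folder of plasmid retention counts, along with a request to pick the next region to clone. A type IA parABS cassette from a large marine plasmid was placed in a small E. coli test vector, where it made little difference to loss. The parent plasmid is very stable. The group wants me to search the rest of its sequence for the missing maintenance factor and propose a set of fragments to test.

The search assumes that the cassette cannot work alone, and I don't think these counts establish that. On a small vector, almost everything lies within a few kilobases of parS. ParB can spread that far and silence replication or marker genes. Good partition combined with impaired replication could give exactly this unimpressive result, and I could spend months seeking a factor that doesn't exist.

So I need a fair retest first. Terminators stop transcription but won't stop ParB, and I can't say how much spacer would suffice. I'll try fencing it in with LacI.

1. I'll check in the old counts that the empty vector is lost quickly enough to reveal a benefit, and confirm this for the rebuilt one.
2. I'll reclone the intact operon, with its promoter, any accessory genes and parS, between two symmetric, high-affinity lac operators. The origin, replication genes, resistance gene and reporter belong outside the fence.
3. I'll add lacIq to the backbone. This is the piece I must not economize on. With operators alone I could get the same false negative and believe it twice as firmly.
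4. I'll make the full set of four plasmids, with and without cassette and with and without lacIq, and grow three independent cultures of each without antibiotic or lac inducers.
5. At generations 0, 20 and 40, I'll plate nonselectively and calculate carriers over total colonies, confirming carriers on selective replicas. I'll also compare copy numbers by qPCR.

If the cassette beats its matched empty vector only when lacIq is present, spreading was probably concealing its activity, and the old counts give no reason to hunt for a partner. If it still fails, testing other fragments becomes more reasonable, although E. coli may simply be an unsuitable host. The fence has not been validated across cassettes, and retention doesn't measure spreading directly. I'll tell the group that the fragment list should wait for this result.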